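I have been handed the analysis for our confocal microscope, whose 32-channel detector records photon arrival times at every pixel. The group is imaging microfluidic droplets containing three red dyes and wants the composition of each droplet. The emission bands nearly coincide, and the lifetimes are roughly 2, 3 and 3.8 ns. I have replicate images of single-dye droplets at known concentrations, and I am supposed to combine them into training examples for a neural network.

Pooling a droplet's pixels gives me a wavelength-by-time matrix, just as a cuvette would. My instinct is to divide it by its largest entry, but that leaves small spectral differences scaling whole decays. The network would probably favor those over the subtler lifetimes. Real droplets will depart slightly from summed references, which could inflate one dye and erase another. So the essential thing is to bring every usable channel to equal height.

1. I'll confirm that the references share the droplets' solvent, which affects both brightness and lifetime.
2. I'll subtract background and crop each decay from its peak. About 10 ns in 100 ps bins should suit these dyes.
3. At matched exposure, I'll divide each reference by its concentration to get P_k. Leaving relative brightness intact makes my labels concentration fractions.
4. I'll build M = Σ f_k P_k over all compositions, drawing on different replicates. Mixing has to precede channel scaling, or the labels will be wrong.
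5. I'll discard dim channels, where scaling would amplify noise. One mask will serve throughout, cutting where fitted lifetimes begin scattering widely between replicates.
6. For each matrix, I'll fit a smooth polynomial A(λ) through its channel maxima and calculate X(λ,t) = M(λ,t)/A(λ). All decays should begin close to 1.
7. I'll flatten X for the network, preparing measured droplets exactly like synthetic ones.

The evidence behind this is narrow and doesn't separate the benefits of masking and scaling, so I need my own accuracy figure. Synthetic tests cannot expose the mismatch. I'll make droplets of known composition, compare both normalizations and watch for disappearing dyes. Overlaying their spectra and channel lifetimes on synthetic counterparts will show which feature carries over, and brightness-corrected lifetime phasors will provide a second estimate. If we later adopt clearly different colors, or dyes with similar lifetimes, I'll retain the spectra.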